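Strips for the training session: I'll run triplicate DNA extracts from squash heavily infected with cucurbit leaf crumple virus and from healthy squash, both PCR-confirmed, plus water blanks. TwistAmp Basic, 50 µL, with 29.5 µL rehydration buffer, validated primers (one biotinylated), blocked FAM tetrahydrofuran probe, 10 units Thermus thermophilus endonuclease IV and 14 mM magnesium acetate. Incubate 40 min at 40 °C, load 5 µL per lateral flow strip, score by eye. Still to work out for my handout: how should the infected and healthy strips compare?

I'll follow the viral DNA through to the line it has to produce. Heavily infected squash should supply abundant template, and this is a DNA virus, so no reverse transcription is needed. The primers make a biotinylated product, the FAM probe anneals to it, and endonuclease IV cuts at the tetrahydrofuran site, releasing the block. Extension then gives a product carrying both FAM and biotin, which bridges the gold conjugate to the test line.

The step I pause over is cleavage, since the Basic kit relies on the added enzyme, which is working outside its own buffer and below its optimum temperature. Uncut probe would be left behind without contributing much signal. Still, the mix supplies a suitable pH, salts and magnesium, and a thermophilic enzyme can be slower at 40 °C while remaining useful. There are only a few picomoles of probe in a typical reaction, and a visible line needs just a small fraction converted. With 10 units, 40 minutes and abundant target, activity would have to be almost abolished to lose the line, which seems unlikely.

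I also wonder whether the labels could become joined without virus. Primer and probe artefacts can do that, but validated primers and a blocked probe make it unlikely to blur this comparison. Product carried over from opened positive tubes could do it too, so I would run the strips, with their usual running buffer, away from the setup area. The water blanks will check for both.

For the handout, I would say that all three infected extracts should give a clear test line plus the control line, while healthy extracts and water blanks should give only the control line. Score presence or absence within the manufacturer's reading time, since intensity does not measure viral load. A missing control line makes a strip invalid, and a test line in a negative calls for a repeat.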